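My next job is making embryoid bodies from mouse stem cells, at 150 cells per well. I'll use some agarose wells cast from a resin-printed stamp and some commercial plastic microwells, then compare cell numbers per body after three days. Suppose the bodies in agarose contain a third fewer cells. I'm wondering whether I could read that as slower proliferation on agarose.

That reading assumes equal seeding gives equal starts. A body founded by 100 cells would finish a third smaller than one founded by 150, with exactly the same growth rate.

I know that agarose cast on copper can hold roughly a tenth to a half of seeded cells on its walls, most for days. I can't transfer those figures to a printed stamp or commercial plastic, so here it's a risk to check in both.

I'll count trial dispenses and set aside about five seeded wells of each kind. Two hours later, and again the next day, I'll rack the focus from rim to base and count cells that haven't joined the body. A sharp picture of the body alone would miss them.

With essentially none outside, the delivered count stands. Otherwise I'll deduct them, recording seeded number, starting number and counting time. Then I'll divide each final count by its own starting number, and pursue a growth difference only if the agarose bodies still lag on that measure.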